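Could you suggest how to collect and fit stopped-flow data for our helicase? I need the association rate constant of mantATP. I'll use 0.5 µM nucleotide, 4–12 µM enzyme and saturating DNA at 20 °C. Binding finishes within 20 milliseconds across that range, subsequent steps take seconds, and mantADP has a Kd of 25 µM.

Your fluorescence will combine several events, and whenever those pull in opposite directions, one can hide another. Most of your diphosphate will end up free, and its dimming could well cancel a small rise from a conformational change. Someone looking for that change would need an analog with a diphosphate Kd far below the enzyme concentration.

To affect your answer, though, the dimming would have to overlap with binding. Your measurement is over in 20 milliseconds, before appreciable product exists. Whether the trace later rises, flattens or falls cannot change it.

Go ahead with mantATP in the ordinary way. Record about five enzyme concentrations, average several shots at each, and fit the fast phase to a single exponential. Plot the observed rate against enzyme concentration after mixing, and take the slope as your association rate constant.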